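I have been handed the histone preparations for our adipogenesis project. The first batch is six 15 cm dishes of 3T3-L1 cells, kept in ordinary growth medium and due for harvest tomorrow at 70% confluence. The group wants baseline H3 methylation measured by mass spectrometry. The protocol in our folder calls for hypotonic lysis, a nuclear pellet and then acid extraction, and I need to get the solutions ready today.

Is there any reason to distrust the nuclear step? There would be with a small sample of mature primary adipocytes. Those are almost entirely oil, and collecting their nuclei can sacrifice much of the histone. I would homogenize such cells whole in 0.33 M sulfuric acid and skim them afterwards.

Mine, though, are subconfluent and have only seen growth medium. They are still fibroblast-like preadipocytes, with no large fat droplet. Their nuclei should pellet normally, and they have plenty of cytoplasmic protein that I want to leave behind. I will follow the folder.

That means making hypotonic buffer and adding protease inhibitors just before use. Tomorrow I will wash and scrape the cells, lyse them in the cold, check for released nuclei under the microscope and spin those down. The pellet goes into 0.2 M sulfuric acid for 2 hours at 4°C. After clearing at 16,000 × g for 10 minutes, I will precipitate with trichloroacetic acid, wash with cold acetone and run a little on a gel before submitting it.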